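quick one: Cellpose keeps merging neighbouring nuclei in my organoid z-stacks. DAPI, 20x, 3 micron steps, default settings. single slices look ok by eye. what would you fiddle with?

I'd start with the diameter and how Cellpose handles z. Measure a few typical nuclei in pixels and enter that, since too large a diameter encourages merging. Then run one crowded slice in 2D and look at the masks. If they're already merged, the problem is in-plane. If they're clean, it's the 3D step, which is my bet with 3 micron spacing.

For merging in z, try segmenting each slice and stitching, with do_3D=False and stitch_threshold around 0.4. Raise it towards 0.6 if stacked nuclei still join, or lower it if single nuclei break up between slices. This often beats full 3D on coarse stacks. If you use do_3D=True, set anisotropy to the z step divided by the pixel size, so 5 for 0.6 micron pixels.

For merging within slices, raise cellprob_threshold from 0 to 1 or 2 to tighten the masks, watching that you don't lose dim, deep nuclei. Drop the diameter by 10 to 20%, and on versions before Cellpose 4, compare the nuclei model with cyto3. I'd leave flow_threshold alone, as it only rejects masks and is ignored in full 3D. If it still struggles, correct five to ten crowded slices in the GUI, including some deep ones, and fine-tune on those.

Test on a small crop and check the XZ view, where merges are easiest to see. Objects at about twice the median volume are a handy flag, too. If you can't see a gap between stacked nuclei yourself, settings probably won't rescue them, because you only have about three slices per nucleus. In that case, reimage at 1 to 1.5 micron steps, ideally with a higher NA immersion objective and clearing if the samples are fixed.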